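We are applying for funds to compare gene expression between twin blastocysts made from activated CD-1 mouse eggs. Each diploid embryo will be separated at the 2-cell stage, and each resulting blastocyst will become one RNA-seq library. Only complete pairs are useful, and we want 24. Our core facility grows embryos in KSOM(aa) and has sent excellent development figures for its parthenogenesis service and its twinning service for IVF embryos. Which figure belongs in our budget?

Use neither, and request a small pilot. The facility's services each test half of your procedure. When parthenotes are also split, development in KSOM(aa) can collapse although both services perform well. This is known only from homemade medium and another strain, so your CD-1 yield needs direct measurement.

Make SAGE 1-Step your starting medium and GM501, another commercial single-step human IVF formulation, its comparator. Add the facility's medium if they hope to keep it. Assign around 25 separated parthenotes per medium from the same egg activations, plus unseparated controls. Split within five hours of cleavage and culture the cells singly for 72 hours. Judge each medium by how often both sisters become blastocysts, because healthy controls and good initial survival can conceal a poor choice.

Take the lower confidence bound of that fraction in your chosen medium. Multiply it by the diploid 2-cell rate, the pair survival rate after splitting, and the fraction of pairs expected to give two usable libraries. Divide 24 by the product to obtain your egg budget.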